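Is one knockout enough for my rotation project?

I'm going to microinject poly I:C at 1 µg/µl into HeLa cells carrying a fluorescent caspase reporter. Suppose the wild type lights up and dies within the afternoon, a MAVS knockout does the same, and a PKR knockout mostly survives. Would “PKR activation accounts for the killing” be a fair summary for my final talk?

That would show that PKR is needed, but activating it alone kills only around half of HeLa cells. The fast, near-total death after injection also requires TRIF, the adaptor used by TLR3. Endosomal acidification inhibitors reduce it too, although how injected RNA engages TRIF remains unresolved.

Put a TRIF knockout and a PKR/TRIF double knockout into your movies. The first is partly protected and the second fully.

To show cooperation, use PKR-null cells expressing gyrase B–PKR. Set up four wells: vehicle, 10 nM coumermycin A1 to turn on the fusion, 5 µg/ml poly I:C in the medium, and both treatments. Score survival through 12 hours. Don't skip the last well. External poly I:C barely kills by itself, but with PKR running almost everything dies, and that boost needs TRIF. At least some of it comes from PKR lowering the caspase 8 inhibitor cFLIP, so take 3-hour lysates for both cFLIP isoforms and cleaved caspase 8.

Plan your talk around the two pathways, and request the extra lines today.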